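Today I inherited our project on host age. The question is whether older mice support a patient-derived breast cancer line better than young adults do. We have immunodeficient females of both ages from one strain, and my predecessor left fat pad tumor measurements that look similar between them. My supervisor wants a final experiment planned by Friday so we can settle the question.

My first thought was a larger repeat, but that would only tell me more about the fat pad. Location can decide which host effects show. For MDA-MB-231, strain differences can surface only beneath the skin, whereas a stromal gene's effect can surface only in mammary tissue. That is limited evidence, and none of it concerns aging, so I must check both places myself.

I'll randomize each age group between flank and fourth fat pad, after a pilot to fix numbers and timing. All animals will receive one preparation, initially 2.5 million cells in 100 µL of PBS, without Matrigel if possible. I'll log length × width²/2 for four weeks and compare near day 21, before tumors pass about 500 mm³. Rag1-null NOD and C57BL/6 flank groups can check assay sensitivity.

I'll regress log volume on age, site, time and their interactions, allowing a random effect per mouse. The key outputs are the age-by-site test and each site's old-to-young ratio with its confidence interval. Wherever I find no difference, my conclusion stays confined to that site, dose and period.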